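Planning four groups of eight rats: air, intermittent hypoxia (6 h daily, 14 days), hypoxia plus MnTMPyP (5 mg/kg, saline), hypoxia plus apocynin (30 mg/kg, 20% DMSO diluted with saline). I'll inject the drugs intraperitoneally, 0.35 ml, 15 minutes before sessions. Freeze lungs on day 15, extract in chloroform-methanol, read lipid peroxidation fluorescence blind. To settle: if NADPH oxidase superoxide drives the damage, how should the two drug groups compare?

I picture the drugs acting at successive steps: apocynin reduces superoxide production by NADPH oxidase, and MnTMPyP removes superoxide once it forms. If that pathway drives the damage, either should prevent much of it. The assay relies on stable, extractable fluorescent products accumulating in tissue, which suits phospholipid-rich lung after two weeks of exposure.

Apocynin does carry an assumption from its use in phagocytes, where peroxidase converts it to the active inhibitor. That can fail in cultured cells lacking peroxidase. An intact rat lung has neutrophils and other peroxidase sources, though, so I have little reason to expect outright failure at this dose.

Then I wonder about the injections, especially as DMSO scavenges hydroxyl radicals. At most I'm giving 70 microlitres, roughly 0.25 g/kg in a 300 g rat, or about 5 mM across body water. At that concentration it should intercept only a small share of hydroxyl radicals in competition with the tissue's own molecules, and it removes little superoxide. Some modest protection is possible, but it would push in the direction already predicted, with little room to separate two groups approaching baseline. Brief injection stress is shared by both drug groups and should be small beside six hours of intermittent hypoxia.

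So if NADPH oxidase superoxide drives the damage, I expect both drug groups to show similar fluorescence, well below hypoxia alone and near or somewhat above air. A small gap between them could simply reflect dose or duration of action. Clear protection by MnTMPyP with none from apocynin would instead suggest another superoxide source or inadequate inhibition. A hypoxia group given the DMSO vehicle would help me credit the protection specifically to apocynin, but it doesn't change the predicted pattern.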